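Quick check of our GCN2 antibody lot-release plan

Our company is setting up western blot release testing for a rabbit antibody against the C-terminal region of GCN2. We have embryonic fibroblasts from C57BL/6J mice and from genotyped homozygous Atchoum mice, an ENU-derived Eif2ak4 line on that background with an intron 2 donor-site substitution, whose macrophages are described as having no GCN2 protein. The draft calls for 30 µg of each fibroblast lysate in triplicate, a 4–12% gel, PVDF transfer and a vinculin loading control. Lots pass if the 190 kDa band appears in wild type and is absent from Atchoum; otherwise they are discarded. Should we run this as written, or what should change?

A release test like this depends on the negative control truly lacking what the antibody recognises. So it helps to ask what could put a band near 190 kDa in the Atchoum lane. One cause is cross-reaction with another protein, which is what you want to catch. Another is a mix-up of animals, which genotyping makes unlikely. The third is real GCN2, and genotyping cannot exclude that.

A donor-site substitution disturbs splicing but leaves the downstream coding sequence in place. Cells may splice a few transcripts correctly, skip exons while keeping the reading frame, or start translation further along. Because this mutation lies near the beginning of the gene, any of those products could retain your C-terminal epitope. Losing a few kilodaltons from such a large protein would barely shift it on a 4–12% gel.

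The macrophage description offers only partial reassurance. It means that nothing was detected in one cell type, with one antibody, at one sensitivity. Fibroblasts may splice the transcript or degrade its product differently. If some protein remains, your most sensitive lots would be the likeliest to be discarded, and triplicates would simply repeat the mistake.

Could the band instead be missing for the wrong reason? Vinculin will expose an underloaded lane, and the wild-type band on the same membrane shows that large proteins transferred. The 30 µg load, gradient gel and PVDF are all reasonable.

Change the negative control before using this to discard lots. Replace Atchoum with fibroblasts carrying a sequence-confirmed deletion of both Eif2ak4 copies that includes the epitope-coding region, and keep the rest as written. Residual GCN2 in Atchoum fibroblasts is an unproven risk, but it is plausible enough that I would not let lot release depend on its absence.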